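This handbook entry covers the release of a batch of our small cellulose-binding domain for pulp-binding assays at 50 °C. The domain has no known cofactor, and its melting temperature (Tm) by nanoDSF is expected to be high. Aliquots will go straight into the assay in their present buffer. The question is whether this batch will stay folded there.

1. Leave the sample untreated. A Chelex comparison matters when reporting a domain's own stability, which stray metal may inflate. Here the batch is used as it stands, so whatever stabilizes it counts.
2. Melt three aliquots at working concentration in the actual assay buffer, because Tm depends on conditions.
3. Read the onset as well as the midpoint, because unfolding begins below Tm.
4. Record the Tm "as purified", so readers know it describes this preparation, and release the batch when unfolding starts comfortably above 50 °C.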